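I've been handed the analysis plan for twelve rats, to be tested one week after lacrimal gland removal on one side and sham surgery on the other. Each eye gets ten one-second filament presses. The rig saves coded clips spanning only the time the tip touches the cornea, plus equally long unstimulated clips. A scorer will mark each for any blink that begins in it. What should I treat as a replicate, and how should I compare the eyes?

The obvious worry is that dry eyes blink more anyway, but the unstimulated clips give me that baseline.

Before choosing replicates, I need to know whether "any blink" bundles unlike responses, because no amount of replication rescues a total whose components pull against each other. At this stage, rat eyes can blink less during pressure and often on release, so that counting both makes a weakened response look exaggerated.

For that to happen, though, release blinks must get into the count. These clips stop when contact ends, so a closure starting after removal never reaches the scorer. Every blink marked in a stimulus clip began under pressure.

I can use the marks as they stand. I'll calculate the percentage of positive presses per eye, set it against that eye's unstimulated rate, and make a paired dry-versus-sham comparison, with the twelve rats as replicates.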